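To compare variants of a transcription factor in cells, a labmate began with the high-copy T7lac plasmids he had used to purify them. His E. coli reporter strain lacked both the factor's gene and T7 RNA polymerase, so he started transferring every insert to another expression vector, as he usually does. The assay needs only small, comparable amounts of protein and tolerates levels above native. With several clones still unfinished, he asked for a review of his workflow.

The workflow omits a quick test that might make the remaining clones unnecessary. He assumed that his original plasmids would be silent or stuck at one basal level in this strain. In fact, they may provide ample transcription factor, with the amount set by micromolar IPTG.

He should transform them straight into the reporter and sample 0, 3, 5, 10 and 15 µM IPTG, with 100 and 1000 µM to cover poorly expressed variants. Cultures harvested at matching density should then be immunoblotted, correcting for total protein. Every variant needs its own series, because equal inducer does not ensure equal protein. The reporter comparison uses whichever doses produce matching bands, each paired with an empty-vector culture. An uninduced culture cannot stand in for that control, as it may already contain the factor.

The approach rests on limited evidence, so he should trust his own blot over any borrowed dose. Recloning remains appropriate if he sees no protein or no induction, or later needs expression fully off.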